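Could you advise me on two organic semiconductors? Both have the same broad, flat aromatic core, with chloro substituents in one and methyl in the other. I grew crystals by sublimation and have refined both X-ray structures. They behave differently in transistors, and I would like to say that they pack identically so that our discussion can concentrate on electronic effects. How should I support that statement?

Your argument depends on the stacking, which a default overlay may never test. With flat molecules, Mercury's 15-molecule cluster can fit inside one double layer and match completely even when successive double layers are offset differently.

Begin in XPac, selecting equivalent core atoms and keeping the default tolerances. If it finds a 3-D construct, meaning a shared arrangement that repeats in three directions, check that no molecules are left out. Every second molecule is enough to earn that label, and a low dissimilarity index says nothing about the rest.

Next, run Mercury's Crystal Packing Similarity with molecular differences allowed, 30 molecules, and tolerances of 20% and 20°. Rotate the overlay to make sure it reaches past one double layer, and add molecules if it does not. Also put the cells in a common setting and look into any doubled axis.

Say "isostructural" only if the construct contains every molecule and the entire enlarged cluster matches. Otherwise, describe what is shared, and keep packing among the possible explanations for your transistor behaviour.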